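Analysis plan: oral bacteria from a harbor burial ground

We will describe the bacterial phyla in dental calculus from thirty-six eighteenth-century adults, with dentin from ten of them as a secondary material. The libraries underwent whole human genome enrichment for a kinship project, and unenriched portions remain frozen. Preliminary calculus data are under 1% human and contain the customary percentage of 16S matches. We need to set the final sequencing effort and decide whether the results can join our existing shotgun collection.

Our central planning assumption is that captured calculus will have about half the usual fraction of its 16S matches assigned to operational taxonomic units. Shotgun yields would therefore leave us short. Low human content, a stable 16S percentage, and lengthened human fragments can all accompany this loss, so none will count as evidence of adequate yield.

1. We will forecast assigned reads as N × p × r. Here N is the captured library's 16S count, p is the shotgun assignment rate for that material, and r is the captured rate relative to the shotgun rate. Initially, r will be 0.5 for calculus and 0.15–0.3 for dentin. With p = 0.42, a calculus library with 12,000 matches would supply about 2,500 assigned reads.

2. We will reserve double our shotgun depth for calculus. Dentin will be exploratory because it may provide too few reads.

3. Before the main run, we will sequence six libraries of each material in both enriched and unenriched form, using identical processing. We will tabulate the 16S percentage and assignment rate separately and update r. This matters because the starting factors rest on little evidence and may not transfer to our protocol.

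4. We will assess duplication before ordering more reads, since enrichment can multiply it many times over. Libraries returning mostly copies will not be sequenced further.

5. Wherever assignment declines, we will screen the unassigned reads for human sequence, low complexity, and chimeras. The mechanism is unresolved, and we will not presume one.

6. We will set rarefaction depth from the reads actually assigned and compare each pair at equal depth. We expect calculus phylum proportions to agree despite the lower yield.

7. If they agree, we will merge the calculus data with the shotgun collection at phylum level. Lower ranks, diversity measures, and functional profiles will be merged only after separate paired checks.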